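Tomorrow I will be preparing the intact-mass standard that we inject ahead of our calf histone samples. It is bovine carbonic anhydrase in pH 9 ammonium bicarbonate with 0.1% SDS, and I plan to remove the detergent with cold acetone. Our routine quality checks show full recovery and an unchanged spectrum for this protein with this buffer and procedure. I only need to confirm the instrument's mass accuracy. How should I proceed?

Most people would start with acetone, and here they would be right. The time to hesitate is when you precipitate calf histones from that buffer, because H1 becomes undetectable and +98 Da satellites appear, although the evidence is scant. For those samples, use trichloroacetic acid unless a side-by-side check clears acetone. Your standard is a different protein, and you already know that this exact procedure returns it unchanged. It needs no further comparison, so precipitate it with acetone as usual.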